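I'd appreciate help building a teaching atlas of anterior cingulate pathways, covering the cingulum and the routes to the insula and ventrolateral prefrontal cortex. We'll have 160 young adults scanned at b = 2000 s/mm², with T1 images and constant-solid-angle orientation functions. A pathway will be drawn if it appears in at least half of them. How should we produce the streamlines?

Notice that your inclusion rule treats a major bundle and the thin routes crossing it as equally detectable. Where signals overlap and the biggest steers the search, everyone's data can omit the same small structure. Agreement then makes the omission look trustworthy.

In deep frontal white matter, the cingulum and other anterior–posterior bundles pull streamlines off the lateral routes. The insular pathway will probably miss your threshold, and students would learn that it isn't there.

Begin with ordinary anatomically constrained tracking. If lateral routes are rare amid mostly front-to-back orientations, outline the crossing white matter on your template. Sample the aligned orientation functions along a few hundred common directions. In that region only, divide each person's amplitude by the between-person standard deviation for that voxel and direction, and rerun with the same settings. Use deterministic tracking for the drawings, because probabilistic streamlines often stop early beside the narrow extreme capsule. Accept only courses supported by tracing, and show the uncorrected version alongside. If you switch to multi-tissue deconvolution, reassess from the start, as the benefit there is unknown.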